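Pieces of an old cloning vector sit in the chromosome of Bacillus subtilis WB800, unmentioned in its usual genotype. A PCR test for a newly introduced plasmid's backbone can therefore be positive in cells that never received it. The experimenter credits the transformation with a signal supplied by the host.

Any assay conducted in a living stock can confuse what was added with what the stock was already like.

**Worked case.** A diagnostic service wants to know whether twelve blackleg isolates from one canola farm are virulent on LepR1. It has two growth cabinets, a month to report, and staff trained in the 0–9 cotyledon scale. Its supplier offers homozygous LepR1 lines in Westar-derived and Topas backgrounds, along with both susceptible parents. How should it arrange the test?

A large lesion, like the PCR band, seems to describe the newcomer but may reflect the host. Indeed, the Westar-derived background weakens LepR1 resistance, by an unknown mechanism, enough for some avirulent isolates to score 7–8 instead of 3–4. The farmer could be told to drop an effective gene.

Untransformed bacteria can expose the false band, but uninoculated plants cannot expose this error. Nor can one passing avirulent control exclude it, because only some isolates are affected.

The service should choose verified Topas-LepR1 seed and set cutoffs with several avirulent isolates and a virulent one. It should score at 10 and 14 days, requiring every isolate to exceed about 8 on plain Topas by the second reading. Only isolates approaching that severity on Topas-LepR1 should be called virulent.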